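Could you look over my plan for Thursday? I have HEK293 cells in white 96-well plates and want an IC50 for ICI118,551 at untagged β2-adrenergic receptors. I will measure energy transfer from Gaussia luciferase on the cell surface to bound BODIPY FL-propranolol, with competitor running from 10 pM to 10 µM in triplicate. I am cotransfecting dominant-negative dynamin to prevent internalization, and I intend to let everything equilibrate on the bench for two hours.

Put the plate on ice for those two hours, even with the dynamin mutant present. On the bench, expect low ICI118,551 concentrations to raise BRET before higher ones displace the tracer, giving a hump that a sigmoid cannot describe. Your signal depends on surface receptor number, and blocking internalization does not prevent new arrivals. Whether arrivals actually cause the hump has not been tested.

Transfect receptor, luciferase and dynamin plasmids at about 20:1:5. Incubate in HEPES-buffered saline with 300 nM tracer, reserving wells for no tracer, tracer alone and saturating competitor. Then add 5 µM native coelenterazine, skip washing, and read 530 nm over 480 nm immediately. A reader at 27 °C is fine if you are quick.

Subtract the no-tracer ratio and set tracer alone to 100%. Your whole window will be only about 0.01–0.03 BRET units, so examine the dilute wells carefully and keep any high points. If the curve falls steadily, fit one site and expect an IC50 around 10 nM. Finally, check that a longer cold incubation gives the same value, and state the temperature when you report it.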